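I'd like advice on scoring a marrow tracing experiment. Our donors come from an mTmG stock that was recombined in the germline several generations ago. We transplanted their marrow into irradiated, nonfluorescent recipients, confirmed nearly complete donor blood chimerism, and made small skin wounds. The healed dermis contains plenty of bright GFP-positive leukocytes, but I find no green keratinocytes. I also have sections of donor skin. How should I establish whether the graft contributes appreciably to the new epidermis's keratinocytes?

A standard marker count will answer this. Reporter choice can hide a lineage when labeling depends on a brief burst of Cre activity that leaves most progenitors unswitched. Your donors inherited the switched allele, so every grafted cell already carries it, and comparing reporters for recombination efficiency would add nothing.

Stain sections spanning each wound for GFP, pan-keratin, CD45, and nuclei. Include donor skin to confirm that keratinocytes display the label, and nonfluorescent skin to set background. Examine confocal stacks plane by plane, since donor leukocytes enter the epidermis and wrap their processes around neighboring cells.

Count a cell as a donor keratinocyte only if it is GFP-positive, keratin-positive, and CD45-negative. Divide that count by all keratinocytes examined in the healed area, separately for each recipient, and report the totals along with blood chimerism.

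If the fractions are at or near zero, conclude that the engrafted marrow made no appreciable contribution to keratinocytes under these conditions, within the detection limit set by the number of cells scored.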